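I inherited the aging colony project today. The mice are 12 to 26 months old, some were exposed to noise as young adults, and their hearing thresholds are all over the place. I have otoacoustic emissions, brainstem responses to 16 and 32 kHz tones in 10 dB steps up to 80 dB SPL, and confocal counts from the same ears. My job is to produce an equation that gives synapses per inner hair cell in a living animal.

My reflex is to take wave 1 at 80 dB SPL to sidestep outer hair cell damage, but with widespread synapse loss that predicts worse than 60, even when thresholds vary. It would add roughly half a synapse of error, and growth slopes would not rescue it. I'll confirm that wave 1 is measurable at 60 in the poorest ears, then fit synapses = b0 + b1 × amplitude at matching frequencies. Support for 60 comes from one strain, so I'll check it against 70 and 80, holding out whole mice.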